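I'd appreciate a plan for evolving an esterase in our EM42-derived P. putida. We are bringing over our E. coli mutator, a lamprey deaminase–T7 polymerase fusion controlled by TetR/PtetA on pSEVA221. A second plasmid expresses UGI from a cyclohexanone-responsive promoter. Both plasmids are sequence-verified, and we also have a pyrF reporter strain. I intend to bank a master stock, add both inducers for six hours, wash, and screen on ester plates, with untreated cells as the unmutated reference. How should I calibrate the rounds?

Your stock, reference and screen all depend on an off state that you may not have. This Tet cassette can lose nearly all regulation in EM42 derivatives, even on a low-copy plasmid. Plan for roughly 1-fold induction, with mutations accumulating from transformation onward and continuing after the wash.

First, test the switch. Place GFP in that exact cassette on pSEVA221. In both hosts, compare no inducer with 0.5 µM anhydrotetracycline by cytometry at zero, one and two hours, including empty-vector cells. Calculate (induced − empty)/(uninduced − empty) using medians. Superimposed bright peaks and a ratio around one indicate constitutive expression. Only separated peaks justify titration. The test matters because evidence for the failure is slim, and other labs have working Tet designs, some identically named.

Second, compare mutant frequencies with and without cyclohexanone. The UGI cassette may also act uninduced.

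Third, revise the workflow. Six-hour rounds require a replacement or retuned regulator if yours stays on. Alternatively, evolve continuously, bank the strain before adding the mutator, and retest hits in mutator-free cells.

Fourth, set intensity through deaminase and repair. Among clones selected for lost function, expect about one mutation with lamprey deaminase and intact uracil-DNA glycosylase, and a few dozen without glycosylase. UGI mimics that loss. Rat deaminase gives about one even without glycosylase. Population averages will differ.

Fifth, calibrate with pyrF flanked by a T7 promoter and terminator. Divide colonies on uracil plus 5-fluoroorotic acid by colonies on uracil alone, correcting for dilution. Use a polymerase-only control for each repair condition, because polymerase itself can raise resistance. Gauge off-target activity roughly with rifampicin.

Finally, sequence the target and downstream DNA. Blocking repair favours non-template-strand changes, opposite to the lamprey fusion's preference with repair intact. With repair blocked, a single terminator only halves downstream mutation density. Validate tandem terminators or a dCas9 roadblock before relying on them.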